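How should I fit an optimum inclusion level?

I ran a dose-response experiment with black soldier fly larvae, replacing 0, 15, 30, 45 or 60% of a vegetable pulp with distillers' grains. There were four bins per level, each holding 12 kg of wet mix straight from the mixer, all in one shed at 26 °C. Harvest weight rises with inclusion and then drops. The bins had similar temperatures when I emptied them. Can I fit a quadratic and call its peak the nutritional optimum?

That peak estimates the best level for larval weight in your bins, but it may not be a nutritional optimum. Changing the mix can change when and how strongly it heats itself. Moderate warming could produce your rise, and overheating your drop. Mixes can be more than 20 °C apart midway and agree at the end, so your earlier temperatures are unknown.

I would rerun the series as follows.

1. From filling onward, measure core temperature and pH in every bin at least daily. Probe the edges too, and note where larvae gather, because they may escape a hot centre.
2. Weigh a sample from each bin daily. Percent growth per day is 100 × ln(later mean weight / earlier mean weight) / days elapsed.
3. Plot temperature, pH and growth together. Compare the height, timing and duration of temperature peaks. Test the inclusion-by-time interaction, treating bins as the repeatedly measured units.
4. Look for slowing during or after heating, and count survivors. Compare time above several thresholds, such as 37, 40 and 44 °C, because published lethal air temperatures are not limits for the core.
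5. If histories differ, describe your curve as the response to the mixes and the conditions they created. A temperature covariate cannot reliably separate these when only one mix runs hot.
6. Run each level with and without cooling, at the same ration, moisture and larval density. Verify that the cooled temperature curves match. If the weight deficit at high inclusion shrinks, heat is implicated.

That last step matters because the weight cost of self-heating is not well established, and fibre could also explain your drop. If you only want yield from these bins, heating is simply part of the result, though the optimum may move with batch size, depth or aeration.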